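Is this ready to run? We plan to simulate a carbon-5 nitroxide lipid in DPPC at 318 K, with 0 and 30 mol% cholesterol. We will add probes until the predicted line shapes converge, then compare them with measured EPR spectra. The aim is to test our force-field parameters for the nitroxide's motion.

It is. Spin labels with cholesterol do bring to mind a trap, which opens when a reporter's timing or confinement is used to infer its neighbours' speed. In simulated fluid DPPC, the label can slow twofold while the host segment gains order at almost constant correlation time, contrary to a fixed-diffusion cone prediction. That is unexplained and varies among labs, so anyone claiming host times should check them, fitting order and time separately.

Your plan makes no such inference. The same nitroxide is being simulated and measured, so any slowing peculiar to it belongs in the comparison. Run both compositions, converge the line shapes, and judge the parameters against the spectra.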